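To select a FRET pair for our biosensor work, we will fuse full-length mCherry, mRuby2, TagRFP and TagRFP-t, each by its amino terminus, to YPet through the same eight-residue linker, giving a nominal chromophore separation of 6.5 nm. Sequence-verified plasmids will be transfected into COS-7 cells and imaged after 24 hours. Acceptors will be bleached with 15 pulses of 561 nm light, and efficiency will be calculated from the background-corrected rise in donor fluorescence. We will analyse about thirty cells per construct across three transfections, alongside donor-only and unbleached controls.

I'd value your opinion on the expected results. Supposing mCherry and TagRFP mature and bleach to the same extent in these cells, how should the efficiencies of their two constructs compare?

With a shared donor and similar geometry, transfer depends mainly on the overlap between donor emission and acceptor absorption. YPet emits near 530 nm. TagRFP absorbs maximally near 555 nm, with an extinction coefficient of about 100,000 per molar per centimetre, whereas mCherry peaks at 587 nm with about 72,000. Rough Förster radii are therefore 6.3 and 5.7 nm respectively, giving ideal efficiencies at 6.5 nm of about 45% and 30%.

That calculation suits small, freely rotating dyes at a known separation. Fluorescent proteins rotate slowly and bring their own terminal tails, and mCherry's flexible amino terminus is about four residues longer, effectively extending its linker. To erase the spectral difference, those residues would have to bring mCherry roughly 0.6 nm closer or nearly double its orientation factor. A short extension of an already flexible tether is more likely to add a few tenths of a nanometre while leaving orientations broadly distributed. That would lower mCherry's efficiency by several points, slightly widening the gap.

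Acceptor photobleaching also assumes that the donor survives and the bleached acceptor is dark in the donor channel. YPet absorbs very little at 561 nm, and the donor-only control measures any loss. Some red proteins yield green-emitting photoproducts, but closing this gap would require mCherry to add a signal equal to roughly a quarter of the unquenched emission of the very bright YPet, which is unlikely.

Given equal maturation and bleaching, YPet–TagRFP should show the higher efficiency, by roughly one and a half times, because of its better spectral overlap. Incomplete maturation and bleaching will put both measured values below the ideal estimates without changing their order.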